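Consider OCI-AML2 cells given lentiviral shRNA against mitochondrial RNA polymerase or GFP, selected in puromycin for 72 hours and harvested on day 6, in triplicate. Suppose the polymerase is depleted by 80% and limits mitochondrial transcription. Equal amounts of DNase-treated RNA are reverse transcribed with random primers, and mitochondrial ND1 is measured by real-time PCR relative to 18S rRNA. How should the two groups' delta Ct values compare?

Delta Ct here is the ND1 Ct minus the 18S Ct, so less ND1 RNA gives a larger value. ND1 is transcribed from mitochondrial DNA by the depleted polymerase. Mitochondrial messenger RNAs generally turn over within hours, so by day 6 their abundance should reflect the reduced transcription. Random primers copy both ND1 and the non-polyadenylated 18S rRNA.

One concern is that the reference could change. Although 18S is made by nuclear RNA polymerase I, mitochondrial stress could slow growth and reduce ribosome content per cell. However, equal amounts of total RNA are used, and most of that RNA is ribosomal, so the 18S fraction should remain nearly constant. Concealing a severalfold ND1 decrease would require a similar fall in that fraction, which is implausible in intact RNA. Fewer ribosomes per cell could modestly understate the ND1 loss per cell, but are unlikely to reverse it. Puromycin selection is shared by both groups and should not introduce an appreciable difference.

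A second concern is residual mitochondrial DNA, since ND1 has no introns and its primers cannot distinguish DNA from complementary DNA. To mask the effect, that DNA would have to rival the abundant transcript after DNase treatment. This is unlikely, and a reaction without reverse transcriptase would reveal it.

The polymerase knockdown should therefore have a higher delta Ct than the GFP shRNA control, with ND1 crossing threshold later and 18S essentially unchanged. If ND1 fell in proportion to the polymerase, to 20% of control, the difference would be about 2.3 cycles at ideal amplification efficiency. Proportionality is not guaranteed, so a rough expectation is one to a little over two cycles, corresponding to about 50 to 80% less ND1 RNA.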